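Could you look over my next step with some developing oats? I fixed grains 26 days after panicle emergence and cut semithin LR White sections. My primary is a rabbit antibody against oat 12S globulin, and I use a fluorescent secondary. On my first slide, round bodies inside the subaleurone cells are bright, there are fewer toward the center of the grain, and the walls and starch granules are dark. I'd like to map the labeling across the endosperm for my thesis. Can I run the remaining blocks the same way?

Yes, your ordinary protocol suits this job. Dark regions in oat of this age are misleading when the probe binds the xylan backbone, as LM11 does. Several layers beneath the aleurone then stay blank even after arabinofuranosidase, probably because the xylan is acetylated, and you would need urea followed by NaOH before interpreting them.

Your antibody recognizes a storage protein, in bodies that the knife has cut open inside the cells. Substituents on wall xylan do not stand in its way, and dark walls and starch are just what you should see. Alkali would put your antigen and sections at risk for no benefit. Proceed as follows.

1. Cut sections of equal thickness from the middle of grains from several plants, and dry them onto adhesive slides.
2. Rehydrate them in PBS, then cover them with 1% BSA in PBS for half an hour to reduce nonspecific binding.
3. Add the primary at the dilution that worked on your first slide, and incubate for the same time in a humid box.
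4. Rinse in three changes of PBS, allowing five minutes each.
5. Apply the anti-rabbit secondary for an hour in the dark, rinse again, and mount in antifade medium.
6. Include a slide without primary and one with nonimmune rabbit antibody in each run. Examine an unstained section too, because aleurone and outer grain tissues can fluoresce on their own.
7. Set the exposure so that the brightest protein bodies are not saturated, and keep it for all samples and controls.
8. Photograph continuous strips from the aleurone to the center, using a neighboring section stained with toluidine blue to identify the layers.

Then plot the fraction of cell area occupied by labeled bodies against distance from the aleurone. If the controls are clean and the inward decline holds across plants, report it as the distribution of globulin-containing protein bodies.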